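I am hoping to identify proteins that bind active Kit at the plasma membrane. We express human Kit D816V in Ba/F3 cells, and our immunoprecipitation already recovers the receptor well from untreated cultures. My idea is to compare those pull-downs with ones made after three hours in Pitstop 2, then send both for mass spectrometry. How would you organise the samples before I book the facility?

Run a pilot first, because your treatment may destroy the bait. In neoplastic mast cells, mutant Kit denied clathrin entry seems to switch to a raft pathway and is degraded within roughly three hours. Partners would then vanish from your list regardless of where they normally bind.

Give one flask 50 µM Pitstop 2 and 1 µg/mL freshly dissolved filipin together, so that both pathways are shut. Give three others vehicle or one drug each, and harvest after three hours at 37 °C. Image Kit in fixed cells and blot the input lysates. For each flask, calculate (mature Kit ÷ loading control) ÷ (the same ratio for vehicle), using the upper band near 160 kDa. Book the facility once the combination gives a value near or above one, along with clear surface staining.

Include a filipin-only pull-down, since cholesterol disruption could itself change the partners. Avoid retaining Kit with PKC412, which would silence the kinase. Experience with the double block is limited and inconsistent across groups, so your pilot must establish it for Ba/F3.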